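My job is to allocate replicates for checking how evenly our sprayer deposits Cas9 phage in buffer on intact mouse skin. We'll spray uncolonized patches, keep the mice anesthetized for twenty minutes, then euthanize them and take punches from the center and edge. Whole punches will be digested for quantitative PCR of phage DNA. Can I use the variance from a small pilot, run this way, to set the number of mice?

Grooming is the obvious threat to a deposition map, but these mice never wake.

I also notice that a thin film will sit in air long enough to evaporate, which matters whenever a readout depends on cells continuing to work. In a killing assay, liquid-borne Cas9 phage can look inert after drying, probably because the bacteria can't express it, and I'd want hydrogel. A pilot without it could describe only the scatter of a failed treatment.

My spray will very likely dry too. But I'm counting genomes, which stay behind when the water leaves, and digesting the whole punch collects them. Nothing has to be expressed.

The pilot can go ahead in buffer. I'll calculate a center-to-edge log ratio for each mouse, and use the standard deviation of those ratios to choose a group size for the precision we need.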